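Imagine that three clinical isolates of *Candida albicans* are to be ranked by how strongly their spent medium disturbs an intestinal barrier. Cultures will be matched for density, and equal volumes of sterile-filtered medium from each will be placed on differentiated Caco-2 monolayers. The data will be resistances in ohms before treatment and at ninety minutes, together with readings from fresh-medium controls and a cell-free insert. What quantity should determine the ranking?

Ordinarily one takes resistance as a measure of junction tightness, an inference that fails when live yeast are present. They raise Caco-2 resistance for about six hours, even as high-dose *C. albicans* separates junctions. Here filtration has removed the yeast, and in ninety-minute filtrate exposures resistance drops as ZO-1 is disrupted. The standard derivation therefore applies.

Current crosses the liquid, the support and the cell layer in series, so their resistances add. The cell-free insert supplies the first two terms, giving R(layer) = R(measured) − R(blank).

A larger layer offers more parallel paths for ions, so resistance varies inversely with area, A. The transepithelial electrical resistance, independent of insert size, is thus TEER = A × R(layer).

Monolayers start at different values, so each is referred to itself through the retained fraction, q = TEER(90 minutes) / TEER(0).

Changing the medium also disturbs the controls. Dividing out that shared effect gives percentage loss = 100 × (1 − q(treated) / q(control)).

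Average this loss across replicate preparations and rank the isolates by it, with the largest loss first.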